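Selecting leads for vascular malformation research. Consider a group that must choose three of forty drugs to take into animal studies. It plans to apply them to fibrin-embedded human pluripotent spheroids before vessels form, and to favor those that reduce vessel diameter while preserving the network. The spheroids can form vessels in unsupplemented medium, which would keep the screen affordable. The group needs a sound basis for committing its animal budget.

A drug that seems to narrow vessels gently in one medium can prevent them in another. DAPT does this in at least one human pluripotent line. Without added VEGF and FGF2, it gives thinner, shorter vessels covering a similar area, which could pass this group's selection rule. With the factors, it leaves rounded endothelial cells and no evident vessels. Untreated networks give no warning, because they are similar in both media by two weeks.

Switching wholly to supplemented medium creates another blind spot, since it understates the vessel loss caused by LDN-193189. Lead selection should therefore draw on both.

Apply each drug on days 2–12 in LaSR with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, refreshing every three days. Include vehicle gels for each medium and confirm that they form networks. Image on day 6 and days 12–14, measure final area, branch count, length and diameter, and score rounded cells and sheets independently.

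These cultures cannot say which medium better represents a lesion. The group should give its animal places first to drugs that narrow vessels and preserve networks in both.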